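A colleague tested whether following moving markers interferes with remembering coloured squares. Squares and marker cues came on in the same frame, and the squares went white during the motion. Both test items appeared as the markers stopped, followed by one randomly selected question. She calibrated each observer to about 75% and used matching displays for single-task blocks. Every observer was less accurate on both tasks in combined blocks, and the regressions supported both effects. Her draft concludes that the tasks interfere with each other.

Data like these arise when observers must keep two sets of information available and cannot maintain both as well as either alone. How the loss is divided can also depend on the schedule. When tracking is placed within a longer memory delay, observers may protect it at memory's expense, and its cost can disappear from view. Successive answers can also add a loss of their own.

Here the squares and cues shared their onset, the tests coincided, and nobody knew the question until afterwards. Neither task enclosed the other, and no answer preceded the one being scored. Her ordinary comparison of single and combined blocks is therefore valid, and no further timing control is needed.

She should proceed with the write-up. For each observer and task, she can report the drop in log odds correct, using ln[p/(1−p)], with an interval from the logistic regression. The agreement among observers supports her conclusion. Her wording is also suitably limited, since it claims interference without specifying whether that occurs during encoding or retention.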